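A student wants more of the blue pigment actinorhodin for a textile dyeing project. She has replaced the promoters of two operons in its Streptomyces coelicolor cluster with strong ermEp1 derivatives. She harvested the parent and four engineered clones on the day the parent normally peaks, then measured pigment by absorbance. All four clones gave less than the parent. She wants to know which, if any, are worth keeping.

**1. Do these readings show that the clones are worse producers?**

They do not. Nominally constitutive promoters can start production later and sustain it for days longer, so the parent's best day may catch a clone partway through its rise. A delay of about half a day is plausible, but the evidence is narrow and she must measure her own.

**2. What should she do next?**

She should measure pigment and dry biomass in triplicate cultures of every strain, every 12 h for at least 96 h, with extra samples between 12 and 30 h. Onset lies between the last negative and first positive samples. She should continue until each curve levels off, then compare strains at their own best harvest times.

**3. If a clone stays low, does it need stronger promoters?**

It may not, because timing, strength and balance are separate properties. Strengthening both operons can lower total output. She should follow each promoter with a reporter over time, calculating (sample activity − promoterless activity) / dry biomass, and compare pigment from mixed-strength pairs and single replacements.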